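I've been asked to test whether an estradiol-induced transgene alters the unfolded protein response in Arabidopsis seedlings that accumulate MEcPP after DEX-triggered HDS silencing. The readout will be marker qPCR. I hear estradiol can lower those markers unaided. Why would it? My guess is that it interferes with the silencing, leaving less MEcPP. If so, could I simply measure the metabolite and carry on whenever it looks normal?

My guess doesn't fit. Estradiol does blunt BiP3 and spliced bZIP60, yet HDS still falls and MEcPP builds up normally, so a metabolite assay would falsely reassure me. Neither XVE nor the transgene is required. The actual mechanism is unknown.

I can correct for it without explaining it. I'll stress both the parent and the inducible line, each with estradiol or matched DMSO. Then I'll subtract the parent's log2 expression change from the inducible line's, and judge the construct on that difference, tested as the genotype × estradiol interaction.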